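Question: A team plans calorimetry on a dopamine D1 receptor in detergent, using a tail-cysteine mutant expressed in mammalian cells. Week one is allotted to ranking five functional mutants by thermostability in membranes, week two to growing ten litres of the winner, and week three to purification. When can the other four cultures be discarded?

Model answer: The schedule commits to one candidate before any has met the working conditions. Weaknesses that appear only under those conditions will then emerge after the alternatives are gone.

Here the untested step is extraction. In the related receptor CB2, loss of tail palmitoylation appears harmless in membranes but destabilises purified protein, perhaps by releasing an anchor, while another cysteine mutant fares poorly in membranes and well in detergent. Should D1 behave similarly, ten litres could go to an inferior construct.

Keep every culture until a reversal has been checked for. Use week one to purify small amounts of all five mutants and wild type into the calorimetry buffer, and rank them by activity remaining after heating. In parallel, map acylation by tandem mass spectrometry of digests prepared without reduction or alkylation. Discard the others only when a mutant retaining the mapped sites has proved stable in detergent.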